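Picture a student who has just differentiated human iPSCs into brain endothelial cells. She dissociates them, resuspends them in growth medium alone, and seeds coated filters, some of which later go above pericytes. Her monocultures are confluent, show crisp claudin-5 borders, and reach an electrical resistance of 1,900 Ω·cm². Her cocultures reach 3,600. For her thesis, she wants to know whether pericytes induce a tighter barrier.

Most of you would say yes, because her control looks healthy. But a monolayer can cover the filter, stain beautifully and clear the physiological benchmark of 1,500 while giving only about half the resistance it is capable of. Replating stresses these cells even when they have never been frozen. Pericytes can make up that deficit, and on the meter, recovery looks just like induction.

So here is what she should change. She adds the ROCK inhibitor Y-27632, at ten micromolar, to the seeding suspension. That helps the cells spread into a continuous sheet. She removes it from both chambers after twenty-four hours, then introduces the pericytes, keeping everything in endothelial medium. Alongside, she runs her original two groups, and she follows all four for a week in at least three differentiations.

What would convince us of induction? The cocultures would have to exceed a strong, lasting, inhibitor-treated monoculture. If the drug alone closes the gap, she was watching rescue. Reports on pericytes are mixed, so let that comparison decide.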